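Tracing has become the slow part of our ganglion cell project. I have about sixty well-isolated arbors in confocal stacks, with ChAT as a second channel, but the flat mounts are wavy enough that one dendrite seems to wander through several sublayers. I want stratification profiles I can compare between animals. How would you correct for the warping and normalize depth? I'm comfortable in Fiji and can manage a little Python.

Use the two ChAT bands as local depth references, and correct the traced coordinates.

1. Trace in Fiji's SNT on the original stack, export as SWC, and resample at 0.5 µm spacing.
2. Reslice the ChAT channel and mark both bands every 20 µm or so, avoiding somata.
3. Fit a smooth surface to each with SciPy's RBFInterpolator, and overlay them to check the fit.
4. At each point, calculate depth as (z − zON)/(zOFF − zON). ON becomes 0 and OFF becomes 1, which also corrects for compression.
5. Histogram dendritic length in 0.1 bins, keeping values beyond the bands, and normalize to total length. Treat animals as your replicates.

For steep folds, use the MATLAB unwarping code from Sümbül and colleagues (2014), or exclude those regions.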